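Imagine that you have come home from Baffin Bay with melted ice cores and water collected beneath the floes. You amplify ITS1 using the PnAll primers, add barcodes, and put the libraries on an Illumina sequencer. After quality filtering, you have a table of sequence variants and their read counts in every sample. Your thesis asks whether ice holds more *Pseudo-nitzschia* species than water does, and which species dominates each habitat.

It is tempting to treat the whole table as *Pseudo-nitzschia*, because the primers are called genus-specific. However, they also match *Fragilariopsis oceanica* perfectly, and that diatom is common in Arctic ice and water. On a fragment analyzer it gives a 190 bp peak, within the target range. Changing instruments leaves the PCR's specificity as it was, so the same product enters your library and passes your length filter.

Consider what follows. A sample with two real species appears to have three. If the intruder takes a fraction f of the reads, every real proportion is multiplied by one minus f. When f differs between ice and water, you see a habitat difference even if the *Pseudo-nitzschia* communities are identical.

Your first step, and the one that matters most, is to classify each variant against references that include *Fragilariopsis* and other polar diatoms. A database containing only *Pseudo-nitzschia* can only offer you a *Pseudo-nitzschia* as the best hit.

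Second, make three groups: confirmed targets, confirmed non-targets and unassigned variants. Do not label that last group "*Pseudo-nitzschia* sp.", because other cold-water genera are close enough to these primers that they may amplify too.

Third, merge variants of the same species, such as the two *P. seriata* genotypes, and count confirmed species. Adding the unassigned variants gives an upper estimate.

Fourth, divide each species' reads by the confirmed target reads in that sample. If there are none, record zero richness and leave the proportions undefined.

Fifth, report non-target and unassigned reads separately as fractions of all reads.

Finally, put the unassigned reads into the denominator and see whether your habitat comparison survives. If it changes, those variants need identifying. Remember that you have measured amplified gene copies. Their agreement with cell proportions is unestablished, and you would need independent cell counts to check it.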